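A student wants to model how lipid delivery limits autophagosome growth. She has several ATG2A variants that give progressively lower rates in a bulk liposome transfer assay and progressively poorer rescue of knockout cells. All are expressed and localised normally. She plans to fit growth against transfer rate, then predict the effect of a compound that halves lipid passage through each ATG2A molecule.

**What does her prediction assume?**

It assumes that the variants change only transfer. Weaker membrane tethering could lower both bulk transfer and rescue despite normal localisation, making her overestimate the compound's effect.

**What should she measure before fitting?**

She should compare each purified variant with wild type for fluorescent liposome capture by immobilised membranes. She needs her transfer assay's conditions, several subsaturating concentrations and a control lacking protein.

**Which variants belong in the fit?**

Only those with demonstrably intact tethering belong. For the others, poor growth cannot be assigned specifically to transfer, however tight the correlation.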